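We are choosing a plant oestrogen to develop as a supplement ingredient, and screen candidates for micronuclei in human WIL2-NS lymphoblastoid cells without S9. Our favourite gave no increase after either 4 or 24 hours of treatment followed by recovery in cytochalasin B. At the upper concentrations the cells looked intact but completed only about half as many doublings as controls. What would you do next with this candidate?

A cell must pass through mitosis to form a micronucleus, and your slowed cells may not have done so before washout. Oestradiol can escape detection in TK6 cells on this schedule, despite recovery and adequate toxicity. Before clearing your candidate, expose cells for 48 hours, wash, and culture for about 23 hours in cytochalasin B, with time-matched controls. Find the concentration that halves doublings afresh, because it could be over tenfold lower. For your compound and line this is an unproven precaution, so repeat the shorter treatments alongside to see whether duration matters.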